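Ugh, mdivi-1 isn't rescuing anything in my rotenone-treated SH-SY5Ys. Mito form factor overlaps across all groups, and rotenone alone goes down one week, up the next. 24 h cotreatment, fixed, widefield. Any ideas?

My bet is that you don't yet have a stable rotenone phenotype to rescue, so I'd drop mdivi-1 until you do. At 24 hours you're probably averaging mildly stressed cells with elongated mitochondria and sicker ones with fragments, while the worst wash off. Small changes in potency or culture state then flip the mean. Use single-use rotenone aliquots protected from light, and keep passage range, feeding, glucose and confluence (around 60%) consistent.

The next suspect is the measurement. SH-SY5Ys have little cytoplasm, and when they round up, widefield blur merges crowded fragments into apparent networks. Fixation can also fragment your controls, so use prewarmed 4% formaldehyde for 15 minutes without a PBS wash first.

The quickest check is to score about 50 existing cells per group blind as tubular, intermediate or fragmented, from one up week and one down week. If your eyes disagree with form factor, fix the segmentation or move to confocal stacks. If they agree, try 10, 100 and 1,000 nM rotenone at 2, 6 and 24 hours, counting nuclei too. Include 10 µM FCCP for 30 to 60 minutes as a positive control, and compare live and fixed vehicle cells. Take forward the earliest condition that fragments in three runs with little cell loss.

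Even then, mdivi-1 is a poor test of fission. It inhibits complex I at commonly used concentrations, around 25 to 50 µM, and its action on mammalian Drp1 is disputed, so it may be adding to the rotenone insult. I'd use Drp1 siRNA for 48 to 72 hours beforehand, or dominant-negative Drp1 K38A. If mdivi-1 itself is the point, try 10 and 25 µM with a one-hour pretreatment and a drug-only arm.

If Drp1 knockdown elongates your controls but rotenone still rounds the mitochondria, you may be seeing swelling, which blocking fission wouldn't be expected to rescue.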